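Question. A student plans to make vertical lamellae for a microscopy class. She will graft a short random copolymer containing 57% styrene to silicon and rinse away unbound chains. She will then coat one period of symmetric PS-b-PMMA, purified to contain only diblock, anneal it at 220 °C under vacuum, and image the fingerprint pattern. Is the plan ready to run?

Model answer. Oxidation at this temperature is dealt with by the vacuum.

The plan relies on a standard neutral composition, and such values can fail when a film carries many small, mobile chains. These probably seek the substrate and alter which orientation is cheapest. With abundant 1 kg/mol homopolymer, for example, lamellae mostly stand on a 70% styrene brush, while cylinders lie down.

That effect needs a supply of free short chains. Here the only short chains are tethered to the wafer, and the film is pure diblock. These are the conditions for which the 55–60% styrene rule for lamellae holds, and 57% is within that range. She should run the plan as written.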